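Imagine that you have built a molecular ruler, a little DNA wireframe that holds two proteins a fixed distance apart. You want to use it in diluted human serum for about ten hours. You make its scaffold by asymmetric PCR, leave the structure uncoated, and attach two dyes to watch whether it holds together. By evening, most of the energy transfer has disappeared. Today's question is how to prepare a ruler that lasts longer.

The quick answer, to pack in as much nuclease-resistant nucleotide as the enzyme will take, can leave you with a good PCR band and a ruined ruler. Remember that this strand still has to fold. With α-thio-dNTPs making up half the mixture, the polymerase copes, but the structures come out malformed and vulnerable. Trouble is already visible at 35%. Weakened base pairing may be the reason, although that is unproven.

So the number to write down is 15–20%. In that range, you gain protective phosphorothioate linkages while keeping the shape. Think of ending the day with about one ruler in two, where you would otherwise have one in four.

At the bench, start with 20%. Each of the four bases gets 40 µM of the thio version and 160 µM of the regular one. Notice that this specifies what goes into the tube, not how much enters the DNA. Add a high-fidelity Taq blend, 2 mM MgSO₄, one primer at 1 µM and the other at 20 nM. Amplify, combine enough reactions, and purify the single strand from a gel.

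Next, anneal 20 nM of it with a tenfold excess of every staple in TAE with 12 mM MgCl₂. Run a gel, but also look by microscopy, with an unmodified ruler for comparison. What if you see more unfolded scaffold? You turn the substitution down. You should not expect extra staples to force it into shape.

Then measure survival in serum. Divide the donor's intensity with acceptor by its intensity without, and subtract that ratio from one to get E. Finally, destroy the sample with DNase to find the floor. The surviving fraction is (E − E_digested)/(E_initial − E_digested), and it speaks only for the dyes' neighbourhood.

Our rule of thumb comes from a single design in mouse serum, and may not hold for dense origami or inside an animal. For your ruler, set 0, 10, 15, 20 and 35% side by side in one batch of human serum, and ask which both folds and lasts.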